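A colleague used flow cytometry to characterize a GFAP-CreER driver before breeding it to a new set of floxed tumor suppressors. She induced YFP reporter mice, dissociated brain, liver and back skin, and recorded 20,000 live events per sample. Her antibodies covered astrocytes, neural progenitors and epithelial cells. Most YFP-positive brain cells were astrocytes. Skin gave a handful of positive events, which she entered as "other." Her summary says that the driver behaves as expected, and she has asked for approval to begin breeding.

A cytometry panel identifies only the lineages it has markers for, so labeled endothelial cells would end up in this one's "other" category. That matters because GFAP-CreER can recombine in a small fraction of skin endothelium. Those cells produce no vascular lesions after Pten/Trp53 deletion, yet give angiosarcoma in almost all mice when Ptpn12 is also lost. She should extend the survey before breeding.

1. Induce reporter mice at the planned age and dose, and keep uninduced controls to measure leak.
2. Collect brain and the other organs, adding mediastinum and skin from the head, extremities and perianal region, where these tumors tend to arise. Reserve part of each for sections, even if it looks unlabeled.
3. Add CD31 to every panel. This is the essential change. Gate live, single, CD45-negative, CD31-positive cells first, and only then examine YFP.
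4. Check sections too, since a glial fragment stuck to an endothelial cell can give a double-positive event. Locate CD31-positive vessels and look for reporter around ERG-positive nuclei in confocal stacks. Use PROX1 to distinguish lymphatics.
5. Report labeled cells as a fraction of endothelial cells at each site. Zero among N gives a 95% upper bound near 3/N, so excluding 0.1% takes about 3,000 endothelial events, regardless of the total event count. Sample several pieces and mice, because labeling can cluster.
6. If endothelium is labeled, co-stain CD31 and Cre to test for current expression. Watch the tumor cohort for dark skin lesions, which could force early euthanasia.

Any vascular tumor needs histology, CD31 and PROX1 staining, and PCR for recombined alleles. A malignant CD31-positive, PROX1-negative lesion supports angiosarcoma, and repeating the deletion with Tie2-CreER tests its origin.

This behavior is known from one line on a mainly FVB background. Her own counts will show whether the risk applies, although labeling alone cannot predict tumors.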